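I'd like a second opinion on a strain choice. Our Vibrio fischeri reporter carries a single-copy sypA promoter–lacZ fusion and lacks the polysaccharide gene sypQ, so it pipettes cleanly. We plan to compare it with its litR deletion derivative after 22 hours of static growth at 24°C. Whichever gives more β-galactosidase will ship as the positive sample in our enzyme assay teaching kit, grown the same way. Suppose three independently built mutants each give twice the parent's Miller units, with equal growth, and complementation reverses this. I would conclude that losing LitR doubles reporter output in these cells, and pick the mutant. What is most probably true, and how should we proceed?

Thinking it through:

The claim is narrow: these cells, grown this way, make twice as much reporter without LitR. I first wonder whether something else could double the Miller units. A stray mutation is very unlikely to appear in three independent constructions, and reversal by complementation also argues against a polar effect. The fusion is single copy, so plasmid dosage is not in play.

Miller units divide by optical density, so clumping could inflate the result by making a culture look thinner than it is. That would worry me in a static Vibrio culture with altered quorum regulation. However, the sypQ deletion disables Syp polysaccharide production, the reporter pipettes cleanly, and growth is equal. Cellulose could still cause some sticking, but a hidden twofold biomass error seems remote. LitR also affects luminescence, but that faint light should not matter in an ONPG absorbance reading. Native hydrolase activity or easier permeabilization could contribute in principle, though nothing here points to either, and the kit would use the same enzyme readout anyway.

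Could the difference vanish in use? Regulation of syp depends on medium, temperature and culture age, but the shipped sample will be grown exactly as tested. Deleting sypQ might itself alter how the promoter responds, so I would hesitate to extend the number to wild-type cells or to claim that LitR binds this promoter directly. Neither claim is needed, since both strains share the deletion and the decision rests only on their measured output.

Given those results, I am confident that losing LitR roughly doubles reporter output in this background under these conditions. I would go ahead as planned and ship the mutant as the positive sample.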